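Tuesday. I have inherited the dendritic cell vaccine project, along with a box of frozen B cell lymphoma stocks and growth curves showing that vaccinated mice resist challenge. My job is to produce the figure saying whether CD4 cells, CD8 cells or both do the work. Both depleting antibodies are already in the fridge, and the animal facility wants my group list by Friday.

The natural first move is to inject each antibody into vaccinated mice and see where tumors return. But suppose they stay small under anti-CD4. I couldn't tell whether helpers were irrelevant or the antibody had taken over their job by hitting the lymphoma. Confirming depletion wouldn't settle that.

Can I trust a B cell tumor to lack T cell markers? No. MOPC315 myeloma is said to carry CD4. That claim is thinly documented, but checking my own line is cheap.

So I'll thaw the challenge lot and stain it with both depleting clones, with Fc block, viability dye, isotypes and splenocytes alongside. I also need tumor from an untreated mouse, with host lymphocytes gated away, in case a marker appears only in vivo.

If everything is negative, I can cross vaccination with depletion. Otherwise I'll knock out the marker and confirm that the edited line grows normally, remains controlled by vaccination and is no longer directly affected by antibody. Injecting earlier is tempting, but antibody could still be circulating at challenge. The group list waits for the staining.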